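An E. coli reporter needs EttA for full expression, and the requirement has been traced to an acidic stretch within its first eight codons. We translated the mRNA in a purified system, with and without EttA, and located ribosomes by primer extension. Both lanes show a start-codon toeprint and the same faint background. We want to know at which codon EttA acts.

Begin with what makes a band. Reverse transcriptase must meet a bound ribosome, so, roughly:

band intensity ∝ ribosomes reaching the codon × fraction still there at readout.

With active EttA, ribosomes move on, making that fraction small. Without EttA, an acidic nascent peptide probably makes them fall off, so the fraction can again be small. Opposite fates can therefore give matching lanes.

To raise the fraction, something must hold the ribosome. EttA-EQ2, with both catalytic Walker B glutamates changed to glutamine, enters an empty E site and cannot hydrolyse ATP to leave. It also traps initiating ribosomes, reducing the first term, but enough can elongate to be caught at the motif. Start at 5 µM and use less if only the initiation band appears.

Because this inhibitor can create unrelated bands, we also need a template with the acidic residues changed to asparagine or glutamine. The design follows: translate both templates with buffer, active EttA or EttA-EQ2. Accept an internal EQ2 band only if neutralisation removes it, then count 15–16 nucleotides upstream to the P site. Drop-off itself remains an inference until tested separately.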